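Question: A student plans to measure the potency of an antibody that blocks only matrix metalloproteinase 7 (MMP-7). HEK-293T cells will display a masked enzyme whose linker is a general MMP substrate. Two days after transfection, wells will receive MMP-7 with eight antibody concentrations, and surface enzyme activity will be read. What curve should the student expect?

Model answer: The assay varies one source of an activity in a living system that could have others. Wherever a substitute is already available, withdrawing the added factor changes little. Bacterial mutants sensitive to manganese scarcity, for instance, can grow normally when given iron, possibly because their enzymes use either metal.

The substitutes here are the cells' own proteases, which the antibody doesn't block and which have a two-day head start. The curve may stay high and nearly flat, making an excellent antibody appear ineffective.

HEK-293T is not poor in MMPs. It expresses MMP-2, -11, -15, -16 and -17 and can activate a construct like this almost completely. Not every laboratory finds this, so first measure leak as (undigested − mock)/(unmasked − mock), normalised to expression. Compare it with a length-matched version requiring 3C, a protease the cells lack. If the MMP version leaks much more, use a five-gene knockout, and confirm that background falls and MMP-7 restores activity. The broad inhibitor marimastat gives only partial masking, and any carryover would also inhibit MMP-7.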